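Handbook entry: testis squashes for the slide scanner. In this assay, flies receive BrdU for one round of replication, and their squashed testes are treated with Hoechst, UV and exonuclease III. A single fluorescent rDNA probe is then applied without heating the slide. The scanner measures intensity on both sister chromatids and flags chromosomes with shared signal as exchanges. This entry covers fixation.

1. Mix 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water, giving 13% acid/4% formaldehyde. The customary 45% acid probably breaks DNA, letting the exonuclease attack either strand. The scanner could flag the resulting signal as an exchange.
2. Fix for 4–5 minutes, then squash. Speed cannot replace dilution, because 45% acid can do harm within that time.
3. Scan a fully processed slide without BrdU first, since 13% is only a working value. If it shows signal, reduce the acid until it is blank and spreads remain readable.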